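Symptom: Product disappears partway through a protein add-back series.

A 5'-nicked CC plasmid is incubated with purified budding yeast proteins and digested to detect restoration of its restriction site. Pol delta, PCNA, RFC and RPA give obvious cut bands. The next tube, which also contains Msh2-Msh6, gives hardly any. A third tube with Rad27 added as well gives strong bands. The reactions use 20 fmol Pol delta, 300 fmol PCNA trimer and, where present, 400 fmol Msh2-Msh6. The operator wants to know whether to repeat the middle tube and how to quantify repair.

Likely cause: This fall and recovery is expected. Abundant Pol delta restores the site without excision by displacing the nicked strand. Msh2-Msh6 suppresses displacement through its interaction with PCNA, and product returns when a nuclease allows repair. Competition for PCNA is a plausible mechanism but is unproven.

Action:

1. Divide moles of Msh2-Msh6 by moles of PCNA trimer. Here the ratio is about 1.3, enough to remove nearly all displacement product. Expect partial inhibition around 0.4 to 0.8. These guides apply to yeast proteins on a CC mispair, so titrate your own system.

2. Repeat the middle tube alongside one with PCNA raised above Msh2-Msh6, for example to 800 fmol, and one with less Msh2-Msh6. Either change should bring product back. If neither does, look for an assembly error or an inhibitory stock buffer.

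3. Complete the set with core mix plus Rad27 alone, so that you have the core, each single addition, and both. About 5 pmol Rad27 per 10 µL is a reasonable starting dose.

4. Compare band positions. The core product should have one normal fragment and one retarded by its flap. The complete reaction should give both expected sizes. Record total cut DNA and mature product separately.

5. Calculate nuclease-dependent product as the complete reaction minus the reaction with Msh2-Msh6 but no nuclease, using the same measure for both. Do not subtract the core lane. Its signal is largely absent once Msh2-Msh6 is present, so doing so understates repair. Pol delta can stay at its current level.

6. To claim mismatch-directed repair, substitute a mispair-binding mutant of Msh2-Msh6 in the complete reaction. It should still suppress displacement but fail to support Rad27-coupled repair. Neither the empty lane nor normal mobility proves recognition, especially since high doses of Rad27 can give mature product without Msh2-Msh6.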